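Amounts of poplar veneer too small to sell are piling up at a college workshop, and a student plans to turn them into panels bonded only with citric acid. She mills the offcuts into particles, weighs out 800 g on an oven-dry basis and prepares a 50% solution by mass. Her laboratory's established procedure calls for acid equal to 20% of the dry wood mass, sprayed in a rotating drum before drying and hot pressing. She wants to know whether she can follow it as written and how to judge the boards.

**Question 1. What would be wrong with quickly concluding that half her wood should stay untreated?**

That conclusion borrows a rule from a different product. When whole veneers are bonded with citric acid alone, two equally coated faces can delaminate, so one coated face is pressed against a bare one. Withholding binder from half her material could simply leave weak, poorly bonded patches.

**Question 2. Which detail settles the matter?**

She has milled the veneer. Her product is particleboard, in which many small pieces touch at random, and there are no continuous sheet faces to pair. The normal aim of distributing binder evenly applies, so she should follow the procedure.

**Question 3. What should she do and measure?**

She needs 800 × 0.20 = 160 g of acid, supplied by 320 g of solution. She should spray this over all the tumbling particles, dry them, form an even mat and press as prescribed. After conditioning replicate boards, she should measure density, internal bond strength, bending strength and thickness swelling against the relevant particleboard requirements.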